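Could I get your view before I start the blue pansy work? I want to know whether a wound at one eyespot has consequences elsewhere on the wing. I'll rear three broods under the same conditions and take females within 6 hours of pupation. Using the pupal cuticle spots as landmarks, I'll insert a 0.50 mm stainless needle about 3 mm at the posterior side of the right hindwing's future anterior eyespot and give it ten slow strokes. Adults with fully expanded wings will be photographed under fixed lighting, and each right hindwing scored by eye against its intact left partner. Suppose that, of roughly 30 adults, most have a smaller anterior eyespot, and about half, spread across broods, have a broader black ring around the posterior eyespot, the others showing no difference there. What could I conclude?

My first thought is that left and right wings never match perfectly, so natural asymmetry could pass for a response. But random asymmetry should broaden the left ring about as often as the right, and here roughly fifteen favour the right and none the left. An inherent right-sided bias would have to be visible by eye in half the females across broods, whereas such biases in wings are usually tiny. I can set that aside.

Next I ask what else the needle does. Brief contact with stainless steel should contribute little chemically, and rearing and lighting are shared by both wings. Mechanically, though, the pupal hindwing lies beneath the forewing, so the needle crosses both, and ten strokes can tug the epithelium and release haemolymph. Could it simply be hitting the posterior eyespot? That lies several vein compartments away, a substantial distance beside a 0.50 mm needle, and the shrunken anterior eyespots indicate good aim. Direct hits in half the animals seem unlikely. Spreading tension or wound signals are plausible, but those would be routes for the distant effect you are asking about.

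I would conclude that wounding at the anterior eyespot reduces it locally and, in about half the females, broadens the posterior eyespot's black ring, so the injury does have consequences elsewhere on the wing. That leaves open whether the cause is chemical or mechanical, and whether the wound must be in an eyespot. Matched punctures in plain wing, equally far from the posterior eyespot, would test the latter.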